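Dear student,

Read hastily, a large NMR integral from a fecal extract means abundant metabolite. Yet a broad background, probably from leftover macromolecules, can lie beneath the sharp peaks. Integration counts both, and exaggerates the weakest peaks most.

Microscopists can similarly overestimate resilin, an elastic protein in the springs of jumping insects. They recognise it by its blue fluorescence, but the surrounding cuticle glows blue too. In both cases, the target gets credit for whatever shares its detection window. Now to your project.

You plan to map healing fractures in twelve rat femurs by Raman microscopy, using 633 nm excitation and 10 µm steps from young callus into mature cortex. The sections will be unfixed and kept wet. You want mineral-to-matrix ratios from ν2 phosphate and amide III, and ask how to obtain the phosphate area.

You too are reading one ingredient of a mixture through a window that others can enter. Phosphate is your metabolite or resilin, and organic matrix is your background or cuticle. Integration would overstate mineral, proportionally most in young callus, making healing look further along than it is.

Bone's matrix happens to give a shoulder near 393 cm⁻¹, spanning about 380–410 cm⁻¹. Don't integrate it, and don't anchor a baseline there, which subtracts real phosphate. Take 375–500 cm⁻¹ from fluorescence-corrected spectra and fit five non-negative Gaussians: an organic one near 392 cm⁻¹, and four for phosphate starting near 420, 430, 450 and 460 cm⁻¹. Add up only those four areas.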